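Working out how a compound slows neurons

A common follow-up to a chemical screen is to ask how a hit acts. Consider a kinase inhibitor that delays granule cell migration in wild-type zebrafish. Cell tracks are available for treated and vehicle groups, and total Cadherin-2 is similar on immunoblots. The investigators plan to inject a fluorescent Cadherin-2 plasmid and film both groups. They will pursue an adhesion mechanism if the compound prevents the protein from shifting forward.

This decision requires labeled control cells that still migrate. An overexpressed full-length fusion may stop both groups, concealing the compound's effect. Cutting away only the adhesive region is also unsafe, since the remaining tail gives the protein the form of a dominant negative, probably through competition for catenins.

Remove both functions. Excise EC2–EC4, preserving everything else outside the cell, and fuse the fluorophore just after the charged residues that follow the transmembrane segment, discarding the remaining tail. The resulting probe follows resident cadherin by lateral association.

Experience with this probe is narrow, so qualify it in vehicle-treated embryos. Induce it near migration onset and require normal departure, chain formation, speed and direction in the brightest cells, with a dominant negative showing what disruption looks like. Establish that it colocalizes and co-precipitates with tagged full-length protein.

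Next, calculate front-third intensity divided by whole-cell intensity, comparing treatments within resting and elongating phases. Otherwise, longer pauses could masquerade as failed redistribution. Whether the kinase regulates the cadherin tail directly needs a different experiment, because the probe has none.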